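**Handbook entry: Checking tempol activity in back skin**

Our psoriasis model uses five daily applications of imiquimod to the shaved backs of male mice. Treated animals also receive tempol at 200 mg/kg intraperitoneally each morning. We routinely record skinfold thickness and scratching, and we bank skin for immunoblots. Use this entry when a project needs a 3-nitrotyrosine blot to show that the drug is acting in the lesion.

Skin 3-nitrotyrosine drops within 30 minutes of a tempol injection and rebounds to diseased levels by 24 hours, even in mice that are improving. Tissue banked the next day can therefore look untreated.

1. Finish thickness and behavior measurements first, so that an acute dose cannot affect them. Use separate mice if other readouts are vulnerable.
2. **Give a final injection 30 minutes before euthanasia.** This catches the suppression while it is present.
3. Stagger tempol and vehicle injections, and match the time since cream application, so that timing cannot masquerade as a treatment effect.
4. Snap-freeze skin immediately to preserve it, then homogenize in 2% SDS buffer with protease inhibitors.
5. Load about 50 µg and normalize the full lane to GAPDH, because the modification occurs on many proteins.
6. Verify that diseased vehicle skin exceeds healthy skin, since otherwise there is no elevation to suppress. Then compare tempol with vehicle.
7. Report the interval. It rests on limited evidence, so add collection times if you need the peak or duration.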